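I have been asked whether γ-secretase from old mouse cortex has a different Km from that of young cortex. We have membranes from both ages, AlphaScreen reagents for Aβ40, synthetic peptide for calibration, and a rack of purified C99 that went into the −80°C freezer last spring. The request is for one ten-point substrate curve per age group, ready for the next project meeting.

That rack is tempting, but I need to purify C99 on the assay day. Km depends on the bottom of the curve, which is where stored substrate can produce scatter, lags or steps despite a healthy plateau. I could mistake that for an effect of age. The suspected cause is aggregated Aβ bridging donor and acceptor beads, and my synthetic calibrators would not show it.

So I will preincubate both solubilized membrane preparations while the column runs. Once the C99 is eluted, neutralized and quantified, both titrations start together, and I will read them promptly.

I also need spare wells for serial dilutions of actual reactions, particularly the lowest substrate points, with standards matched for C99. Calculated Aβ times dilution factor should hold steady within replicate error. If no range does, I purify again. Passing data go into v = Vmax[S]/(Km + [S]) for an apparent Km at each age.

The storage warning rests on one laboratory's qualitative experience, so I cannot predict or correct the error. Last spring's aliquots would have to pass the same dilution check before I trusted them.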